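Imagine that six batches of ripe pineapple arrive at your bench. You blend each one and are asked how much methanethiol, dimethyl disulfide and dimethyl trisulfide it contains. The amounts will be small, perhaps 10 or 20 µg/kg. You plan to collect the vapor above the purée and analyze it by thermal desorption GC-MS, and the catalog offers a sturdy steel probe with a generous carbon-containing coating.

Each peak arises from molecules that leave the fruit, enter a sampler and survive heating on their way to the detector. The coating description tells you about uptake, but little about survival. A steel-cored probe can give you no methanethiol at all, carbon or no carbon, and may give you too much polysulfide. We suspect oxidation on the steel, although that has not been proved. So never assume that the tallest trisulfide peak marks the best sampler.

What should you use? Take one thin SPME film, which offers a large surface, and one glass-jacketed PDMS stir bar, which provides extra capacity. Condition them and suspend both over 3 g of pineapple with internal standard in a closed 20 mL vial. Wait 150 minutes at 40 °C, with no stirring. Then desorb the two together and quantify against standards made in purée.

Reports from different laboratories do not all agree, so test this yourselves. Add about 10 µg/kg of methanethiol by itself. You want its peak to grow while the disulfide and trisulfide stay where they were.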